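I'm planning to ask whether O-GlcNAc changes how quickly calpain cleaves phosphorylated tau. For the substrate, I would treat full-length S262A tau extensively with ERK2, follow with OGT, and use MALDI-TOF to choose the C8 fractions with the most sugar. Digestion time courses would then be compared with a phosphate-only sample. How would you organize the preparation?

Use OGT first, enrich on C8, reglycosylate and refractionate the leftovers, and finish with ERK2. Although heavy phosphorylation boosts glycosylation about 1.4-fold, limited evidence shows no MALDI-detectable enrichment afterward. Unphosphorylated tau does enrich.

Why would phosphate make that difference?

The cause is unsettled. The mixture of modified forms might prevent separation, or variable phosphate counts might conceal the sugar's mass.

Adding sugar beforehand barely changes near-saturating ERK2's total, though brain extract would phosphorylate S404 less. Put ERK2 last, confirming enrichment and your important sites before digestion.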